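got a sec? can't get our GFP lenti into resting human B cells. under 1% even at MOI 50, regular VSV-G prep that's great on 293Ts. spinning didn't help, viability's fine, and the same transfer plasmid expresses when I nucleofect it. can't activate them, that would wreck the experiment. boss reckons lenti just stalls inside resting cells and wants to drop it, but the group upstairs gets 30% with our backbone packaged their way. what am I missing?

You're probably missing their envelope. Resting B cells have very little LDL receptor, so VSV-G enters poorly whatever the MOI. Resting cells do slow reverse transcription, but upstairs' 30% suggests that's surmountable.

Ask whether they use baboon envelope (BaEV) or measles H/F, both of which can transduce resting B cells, and whether they add Vpx or cytokines. Borrow an aliquot and test it beside yours on the same donor's cells. If it works, copy their packaging. Otherwise, I'd try BaEVRless at MOI 10 to 20 on RetroNectin.

Include a raltegravir control to exclude carried-over GFP, read at days 3 to 5, and check CD69 and CD86 to confirm the cells stayed resting. If transient expression would do, nucleofection is your fallback, with mRNA being gentler than plasmid.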